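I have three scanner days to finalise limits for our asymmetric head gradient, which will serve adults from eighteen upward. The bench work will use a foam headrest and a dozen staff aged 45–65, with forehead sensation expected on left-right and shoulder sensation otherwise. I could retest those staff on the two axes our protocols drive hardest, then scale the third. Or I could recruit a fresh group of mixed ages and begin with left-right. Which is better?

Paired measurements appeal to me, but the first option assumes that every axis shifts alike between setups. When responses come from different tissues, a small change in position or subjects can move one much more than the others. Reusing the same people also carries any sampling bias straight into the check.

On foam, the staff will probably lie a little footward, because their shoulders stop them erring inward. None is young. Scaling from the shoulder-stimulating axes would miss much of both effects, leaving me with a left-right limit that is probably too high and looks confirmed.

I'll take the second option. The axis felt in the face can have a much lower scanner threshold than the bench or simulations suggest, despite rough agreement on the other two. It is the most age-dependent, and gains about 20 mT/m per centimeter of footward shift, at least in one coil.

I'll book 20–30 people, making sure to include young adults. Each goes into the actual RF coil at the deepest working position, with a localizer to measure glabella offset. I'll find first sensation at several rise times, repeat at 2 and 4 cm footward, and base the limit on young participants at full depth.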